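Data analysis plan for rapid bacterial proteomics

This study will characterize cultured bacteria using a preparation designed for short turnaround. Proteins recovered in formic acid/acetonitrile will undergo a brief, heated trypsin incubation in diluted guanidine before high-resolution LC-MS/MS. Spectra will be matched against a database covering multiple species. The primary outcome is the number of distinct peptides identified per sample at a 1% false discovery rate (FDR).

**Rationale.** The outcome is likely to depend heavily on the missed-cleavage limit. Conventional values of two or three presume that trypsin has nearly finished, whereas heavily miscleaved products may form the majority here. A restricted search leaves their spectra unassigned and gives no warning. Its reported missed-cleavage rate will therefore not be used to judge digestion.

**Raw data assessment.** Neutral mass will be computed as M = z × (m/z − 1.0073) for all precursors selected for fragmentation, regardless of identification. The distribution will be plotted against a 3,000 Da reference line, below which the great majority of a conventional digest lies. High charge states will count as supporting evidence of incomplete digestion, although a mean near 3+ will not rule it out.

**Starting configuration.** Five missed cleavages will be permitted. Maximum peptide mass will be approximately 6,000 Da, and length and charge bounds will accommodate the measured precursors. The anticipated yield is between two and three times that of a search permitting two.

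**Final configuration.** A representative subset will be processed at each limit from two through five, with the database, tolerances, FDR and remaining parameters held constant. Higher values will follow if the curve has not flattened. The lowest value giving close to the maximum yield will be fixed for every sample sharing this preparation.

**Validation.** Newly identified peptides must carry the additional internal cleavage sites and have scores well separated from decoys. A selection of heavy precursors will have their isotope envelopes reviewed for charge errors.

**Interpretation.** Support for the anticipated yield covers few species and little software, so the subset analysis takes precedence. No proportional increase in proteins is assumed. A substantial recovery will be treated as grounds to improve later digests. One untested option is 60 minutes at 50°C, which would require its own assessment.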